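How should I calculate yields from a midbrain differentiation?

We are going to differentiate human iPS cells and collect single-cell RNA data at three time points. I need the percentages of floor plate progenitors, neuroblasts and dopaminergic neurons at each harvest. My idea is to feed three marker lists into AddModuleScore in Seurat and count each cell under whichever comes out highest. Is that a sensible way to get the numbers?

Best answer: Change the scoring before you count. In neuronal differentiation, certain signatures score high whatever a cell's identity. Subtracting controls doesn't reliably make the lists comparable, so one stage can absorb cells from the others and distort your yields. The culprit in blood cells is loose matching of controls within the top expression bin, but that is only a possible explanation in neurons.

Adjusted Neighborhood Scoring (ANS) does label neuronal differentiation more accurately. Here is how to apply it.

1. Put every harvest into one log-normalized dataset. This gives them common controls and reduces score shifts if your sequencing chemistry changes. It's unclear whether pooling alone buys better labels.

2. Compute each gene's mean across all cells, and sort the genes by it.

3. Remove any markers in the 50 highest positions, since they can't be given suitable controls.

4. For each marker left, take a window of 100 nearby genes, excluding the signature's own, whose average is closest to the marker's mean. This individual matching is the essential difference from AddModuleScore.

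5. For each cell and list, calculate score = average over markers of (marker expression − mean expression of its controls).

6. Label by the highest score, then calculate percentages per harvest.

To check the result, annotate some clear groups using evidence other than these scores. Look at each signature's mean overall and in each group. You want each group's own signature on top. If Seurat gives different overall means and the same winner in every group, compare its labels with the ANS ones to see which cells move.

Make sure the pooled data contain all three stages, because nobody can yet promise that ANS keeps its edge when a scored state is missing. Choose specific markers too, as vague ones limit any scorer. Then score all three harvests together with ANS and take your yields from those labels.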